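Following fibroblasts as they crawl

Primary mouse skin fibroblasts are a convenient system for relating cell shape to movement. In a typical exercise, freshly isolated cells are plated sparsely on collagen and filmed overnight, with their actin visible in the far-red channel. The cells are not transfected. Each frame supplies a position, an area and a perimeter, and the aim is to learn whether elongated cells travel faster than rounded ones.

Such films are made by letting a permeable dye bind the filaments that drive crawling, so the dye can influence the result. The familiar SiR-actin binds tightly and stabilises actin. In HeLa cells, even 100 nM can cause aggregates and blebs over six hours, and adding verapamil to improve staining can bring on blebbing within an hour.

A better starting point is SiR-XActin, a separate compound that binds about a hundred times more weakly.

1. Add it to the medium at 0.5–1 µM, without verapamil.
2. Allow about two hours at 37°C.
3. Film without washing, and supplement any fresh medium with probe, since the signal is quickly lost otherwise.

The supporting evidence comes from the probe's developers, and responses differ between cell types. Fibroblasts therefore need a pilot covering both the incubation and the night of filming. Select the lowest concentration that outlines most cells. Use transmitted light to compare speed, circularity and blebbing with cells given solvent alone, and examine the fluorescence for clumps or thickened fibres.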